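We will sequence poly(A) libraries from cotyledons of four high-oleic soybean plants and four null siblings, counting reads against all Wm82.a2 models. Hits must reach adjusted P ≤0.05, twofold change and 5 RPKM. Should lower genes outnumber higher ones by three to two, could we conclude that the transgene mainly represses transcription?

Reviewer's comment: This argument treats every entry in a catalogue as a separate witness. When many entries draw signal from one source, a single change there moves them all, and each passes the thresholds.

Here that source is residual ribosomal RNA. If the transgenic libraries retain less, perhaps through extraction differences, the lower list will swell and suggest widespread repression.

Wm82.a2 annotates dozens of ribosomal DNA segments as ordinary genes, and your filters will not exclude them. Evidence is limited, but they can supply a quarter to a third of one direction, potentially your whole imbalance. Please flag models matching nuclear or organellar rRNA at about 90% identity over 100 bases, and plot each library's rRNA fraction by genotype and extraction batch. Remove flagged models before normalizing and testing, then report the higher and lower totals with and without them.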